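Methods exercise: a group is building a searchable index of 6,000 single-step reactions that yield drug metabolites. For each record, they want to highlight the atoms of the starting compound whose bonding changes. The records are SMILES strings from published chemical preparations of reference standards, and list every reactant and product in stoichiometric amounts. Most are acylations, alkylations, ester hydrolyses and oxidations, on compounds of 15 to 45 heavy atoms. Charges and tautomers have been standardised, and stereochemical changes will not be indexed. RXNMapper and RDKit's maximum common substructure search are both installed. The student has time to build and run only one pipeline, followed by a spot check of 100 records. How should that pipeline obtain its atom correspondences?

Start with what enters the pipeline. These compounds are metabolites, but the records describe ordinary chemical preparations, with every reactant and product present. Each product atom therefore has a source in the record, and acylations, alkylations, hydrolyses and oxidations are familiar territory for RXNMapper. Unfamiliar enzyme chemistry and missing cofactors are not concerns here.

The strings are first broken into tokens, and an overlong record could be rejected. Compounds of 15 to 45 heavy atoms with ordinary reagents should usually fit, so I would expect few losses. Standardisation has already dealt with the charge and tautomer differences that could masquerade as reactions.

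Next the atoms are assigned. A common substructure search would recognise the unchanged scaffold, but it compares molecules without knowing which bonds tend to react. The student would need extra rules to distribute fragments among several reactants and products. RXNMapper considers the whole reaction at once, which suits this job better.

Could it send an atom to the wrong place? Swapping symmetry-equivalent atoms gives a chemically equivalent highlight, so that is harmless. Ester hydrolysis matters more, because the bridging oxygen could be assigned to either the alcohol or the acid, changing which carbon lights up. It usually stays with the alcohol, although acid cleavage of a tert-butyl ester breaks the alkyl bond. Substructure matching would not resolve that either.

Finally, the map becomes a highlight. Comparing each starting atom's mapped neighbours, bond orders and hydrogen count across the reaction captures oxidations as well as substitutions. Bonds to leaving groups remain visible because the byproducts are listed.

I would use RXNMapper on the complete reactions, with RDKit only reading off the changes. Spread the 100 checked records across the four reaction classes, deliberately including ester cleavages and low-confidence maps, and judge the highlighted atoms rather than the map numbers. I am confident this is the better pipeline and expect most records to be right, though its accuracy on this collection remains to be measured.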